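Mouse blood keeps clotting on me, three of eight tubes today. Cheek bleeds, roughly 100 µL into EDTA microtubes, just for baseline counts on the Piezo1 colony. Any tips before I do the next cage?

The likeliest culprit is blood starting to clot before it meets the EDTA. Mouse blood clots very quickly, so let drops fall straight into the tube, flick gently between drops if you can, then cap and mix immediately. At 100 µL it may cling during inversion, so make sure it actually moves over the coated wall about ten times.

Next is slow flow. Use a fresh 4 or 5 mm lancet and one confident puncture, aiming to finish within about 20 seconds. Don't scrape blood off the fur or milk the cheek, and ease an overly tight scruff. If the slow bleeds are the ones clotting, work on the puncture. If fast ones clot too, it's probably mixing.

Also check the tubes' expiry and fill range. Many are meant for 250 to 500 µL, and ones sized for 100 µL make mixing easier. If trouble persists, try saphenous bleeds into EDTA-coated capillaries.

Keep samples at room temperature and run them within a few hours. Discard any with even a small clot, since the counts, especially platelets, will be unreliable. Give today's three mice about two weeks before repeating, so the response to blood loss doesn't skew your baseline reticulocytes.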